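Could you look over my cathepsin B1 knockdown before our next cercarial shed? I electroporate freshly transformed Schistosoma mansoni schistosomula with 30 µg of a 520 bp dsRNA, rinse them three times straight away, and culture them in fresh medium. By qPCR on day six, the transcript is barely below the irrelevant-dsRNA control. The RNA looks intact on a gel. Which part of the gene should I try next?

Keep your construct and stop rinsing it away. These young worms are silenced mainly by continued soaking, probably because they start swallowing dsRNA almost immediately. Pulsing and washing leaves you with 0–15% knockdown of gut transcripts and about half for tegument transcripts, whereas soaking should exceed 75% for both.

Next time, skip the pulse. Hold about 400 worms for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA. Results vary between laboratories, so run your old procedure alongside, giving each treatment its own irrelevant-dsRNA control.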